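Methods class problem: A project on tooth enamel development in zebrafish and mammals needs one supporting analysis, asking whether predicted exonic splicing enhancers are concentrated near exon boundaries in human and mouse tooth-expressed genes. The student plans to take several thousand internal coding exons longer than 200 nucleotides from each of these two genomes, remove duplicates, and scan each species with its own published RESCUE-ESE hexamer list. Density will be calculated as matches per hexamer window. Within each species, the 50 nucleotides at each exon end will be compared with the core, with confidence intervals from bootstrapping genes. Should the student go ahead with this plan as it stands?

The most serious worry would be that the enrichment is built into the hexamer lists. RESCUE-ESE motifs were chosen for being more frequent in exons than in introns, and in exons with weak splice sites than in those with strong ones. Neither criterion selects for being nearer the edge of an exon than its center, so your comparison is not circular. The human and mouse lists differ in size, which would distort a comparison of raw densities between species, but you are comparing ends with cores within each species, using its own list.

The geometry also holds up. Exons longer than 200 nucleotides leave a core of more than 100, so the regions never overlap, and counting matches per hexamer window accounts for their unequal lengths. Using internal coding exons keeps untranslated sequence from masquerading as a positional effect. The splice site consensus does extend into the exon, but only by about three bases at the donor end and one or two at the acceptor, touching just a few of the 45 windows at each end.

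You could also be misled by false precision, since overlapping hexamers are correlated and some tooth matrix genes are highly repetitive. Removing duplicates and resampling whole genes deals with that dependence, and a handful of unusual genes is unlikely to dominate several thousand exons without also widening the intervals.

Finally, these motifs are rich in adenine, so a gradient could partly reflect base composition or codon usage. That would matter if you were claiming selection for splicing function, just as other genes would be needed to claim something peculiar to teeth. Your question is only whether predicted enhancers are concentrated near the boundaries, and that pattern is real or absent whatever its cause.

I see little risk of this design giving a misleading answer to that question, so the student should go ahead as planned.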